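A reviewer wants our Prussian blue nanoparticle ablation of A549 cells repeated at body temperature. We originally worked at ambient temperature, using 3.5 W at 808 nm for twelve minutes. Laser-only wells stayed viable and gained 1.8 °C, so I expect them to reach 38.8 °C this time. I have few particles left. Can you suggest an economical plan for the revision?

Save your particles until you have retested the laser alone. Your 38.8 °C estimate describes bulk medium and cannot guarantee cell survival. Expect harm at 3.5 W, with the usable setting perhaps three to five times lower. Evidence across instruments is lacking, so measure yours.

Give plain A549 cells twelve minutes at 37 °C with 0, 0.35, 0.7, 1.05, 1.4 and 1.75 W. Next day, normalize blank-corrected viability to the warmed 0 W wells. Spend your particles at a power below where losses begin, once it preserves 90% viability in three repeats.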